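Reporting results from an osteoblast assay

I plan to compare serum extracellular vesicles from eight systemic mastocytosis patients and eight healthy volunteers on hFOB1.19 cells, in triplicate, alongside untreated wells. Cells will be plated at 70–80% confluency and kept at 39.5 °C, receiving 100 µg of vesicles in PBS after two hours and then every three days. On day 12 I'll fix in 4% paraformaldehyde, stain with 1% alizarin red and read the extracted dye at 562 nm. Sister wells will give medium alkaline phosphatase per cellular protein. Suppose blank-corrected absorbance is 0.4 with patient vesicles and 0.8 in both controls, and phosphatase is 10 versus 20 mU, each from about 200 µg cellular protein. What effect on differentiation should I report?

The detail that stands out is 39.5 °C, which would be a mild heat stress for many cell lines. For hFOB1.19 it is the usual differentiation condition. These cells carry a temperature-sensitive SV40 large T antigen, so they proliferate at about 33.5 °C, and at 39.5 °C they largely stop dividing and mature. All three groups share that temperature, so it doesn't explain a difference confined to patient vesicles.

Your two readouts agree. Alizarin red absorbance falls from 0.8 to 0.4, indicating about half as much deposited mineral. Alkaline phosphatase is 10 mU per 0.2 mg, or 50 mU/mg, against 100 mU/mg in the controls. Cellular protein is about equal across groups, so the reduction isn't explained by having fewer cells. Healthy vesicles match untreated wells, so adding a serum vesicle preparation in PBS is not inhibitory in itself.

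You should report that patient vesicles inhibited osteoblast differentiation. Suitable wording would be: "Serum extracellular vesicles from patients with systemic mastocytosis reduced day 12 mineralisation and protein-normalised alkaline phosphatase activity in hFOB1.19 cultures by approximately 50% relative to healthy-donor vesicles and untreated controls. Healthy-donor vesicles had no detectable effect."

Average the triplicates for each donor, plot the eight donor values per group, and give the difference with its confidence interval.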